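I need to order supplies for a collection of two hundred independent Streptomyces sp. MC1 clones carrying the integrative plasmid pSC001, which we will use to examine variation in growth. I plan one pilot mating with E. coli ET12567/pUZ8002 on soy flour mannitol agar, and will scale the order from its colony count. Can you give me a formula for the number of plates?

Change the pilot's agar first. MC1 matings with pSC001 yield no clones on soy flour mannitol, so you would be dividing by zero. Use casein starch agar with 10 mM MgCl₂, where they succeed, and use donor S17-1, which typically gives 10 to 30 times more than ET12567/pUZ8002 in that system. Count on day ten, including the yellow, nonsporulating colonies, then restreak a sample and test both integration junctions by PCR. Plates needed = 200 ÷ (colonies per plate × fraction verified). Round up, add spares, and order casein starch ingredients for that number.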